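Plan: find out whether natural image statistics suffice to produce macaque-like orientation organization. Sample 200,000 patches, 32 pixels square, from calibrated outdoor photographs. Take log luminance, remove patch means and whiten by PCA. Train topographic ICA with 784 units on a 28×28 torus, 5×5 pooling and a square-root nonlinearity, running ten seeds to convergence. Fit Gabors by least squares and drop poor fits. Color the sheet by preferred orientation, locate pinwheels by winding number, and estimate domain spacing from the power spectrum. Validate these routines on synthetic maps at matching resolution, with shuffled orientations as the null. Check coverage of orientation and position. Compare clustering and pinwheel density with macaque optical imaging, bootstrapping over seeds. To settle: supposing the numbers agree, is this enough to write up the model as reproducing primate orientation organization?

Suppose the numbers do agree, and let's work out what we would have learned. A 28×28 sheet is coarse, and dropping poor fits leaves holes that could distort winding numbers. Validation at matching resolution should expose serious counting errors, though, and the torus removes edge effects. Expressing density per squared domain spacing also lets us compare the model with cortex without inventing a millimeter scale.

Next we ask how distinctive the agreement is. Pooling over neighbors encourages similar filters to cluster, and even a random smooth map with one dominant spacing gives roughly three pinwheels per squared spacing. Beating shuffled orientations therefore establishes local order, but says little about whether that order is specifically like a macaque's.

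Now let's recolor the same sheet by receptive field position. In macaque V1, position progresses smoothly and slowly, so orientation runs through a full cycle among cells viewing nearly the same spot. Topographic ICA groups filters whose response energies correlate, and position, orientation and spatial frequency all compete for the same two sheet dimensions. Nothing enforces a single continuous map of visual space, and wrapping a flat image patch onto a torus invites folds or jumps. We could therefore get convincing pinwheels whose surrounding domains look at different parts of the image. The coverage check would miss this, because every orientation can be represented at every position while those units sit far apart on the sheet.

I am fairly confident that the broad claim risks being misleading, so we should make two changes. First, we should use the existing Gabor centers to test retinotopy, measuring its continuity and how far receptive fields move, relative to their width, across one orientation cycle, then compare that with macaque values. Second, unless that also agrees, we should claim only that natural images, combined with this objective and imposed pooling, yield orientation clustering and pinwheel density in the macaque range.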